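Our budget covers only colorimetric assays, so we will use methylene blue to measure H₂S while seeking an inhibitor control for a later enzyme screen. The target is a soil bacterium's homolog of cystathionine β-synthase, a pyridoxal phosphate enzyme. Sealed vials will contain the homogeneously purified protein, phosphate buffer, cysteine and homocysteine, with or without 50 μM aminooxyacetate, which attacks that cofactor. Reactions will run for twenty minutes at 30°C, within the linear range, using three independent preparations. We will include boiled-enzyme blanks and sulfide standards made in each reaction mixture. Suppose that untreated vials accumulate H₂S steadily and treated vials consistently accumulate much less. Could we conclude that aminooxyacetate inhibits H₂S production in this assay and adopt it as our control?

Less methylene blue could mean either that less sulfide was made or that less was detected. Aminooxyacetate is carried into the acidic ferric colour reaction, where it might conceivably interfere, and cysteine and homocysteine can also alter colour yield. However, the standards are made in each reaction mixture, so any such effect changes the calibration along with the samples. The same standards would expose rapid scavenging of sulfide by the inhibitor, which is chemically unlikely anyway, since aminooxy groups react with carbonyls.

Sulfide could also escape into the headspace or oxidise before measurement. Sealing limits escape, and the fraction present as gas depends on pH, temperature and vial geometry. At 50 μM, aminooxyacetate cannot appreciably shift the pH of an ordinary phosphate buffer, and it is not an oxidant. These losses should therefore be proportionally similar in both sets of vials and would not create a large, consistent difference.

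Some H₂S might arise from a source other than the target. Boiled-enzyme blanks account for nonenzymatic release from the substrates, including any promoted by liberated cofactor, while homogeneous protein from three independent preparations makes a contaminating enzyme improbable. Working within the linear range also means that substrate exhaustion or gradual enzyme decay is not distorting the untreated rate used for comparison.

Finally, aminooxyacetate forms an oxime with pyridoxal phosphate and inhibits many enzymes that use it. That lack of selectivity would complicate an interpretation in cells or extracts, but these vials contain one enzyme and no coupling enzymes. A positive control needs only to suppress the measured activity reproducibly, and attack on the cofactor is a sound way for it to do so.

The supposed result would support, with high confidence, the conclusion that aminooxyacetate inhibits H₂S production by this enzyme under the stated conditions. The design already addresses the plausible alternative explanations, so the work can go ahead as planned, with 50 μM aminooxyacetate adopted as the inhibitor control for the screen.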